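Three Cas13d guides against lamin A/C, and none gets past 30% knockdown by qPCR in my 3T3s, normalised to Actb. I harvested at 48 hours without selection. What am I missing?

Most likely you're missing delivery. 3T3s often transfect modestly, and without selection the untransfected cells dilute the result. If 30% of cells get the construct, even perfect guides give only 30% knockdown, and three guides hitting the same ceiling fits that well.

The quickest test is to repeat with a fluorescent marker, measure the positive fraction, and sort those cells for qPCR at 48 to 72 hours. Alternatively, if your vector allows it, add puromycin at 24 hours, usually around 2 micrograms per ml, until an untransfected well is dead, typically two to three days. Include a non-targeting guide treated identically and, ideally, a validated guide against another gene.

If knockdown is still weak in enriched cells, check these in order:

- The guides may be poor or mismatched, especially if the positive control works. Confirm that they are complementary to mouse Lmna mRNA and hit exons shared by lamins A and C. Then pick four to six more with a Cas13d tool such as TIGER, using spacers of 23 to 30 nucleotides and avoiding runs of four Ts, which terminate U6 transcription.
- The system may be inactive if the positive control fails too. Blot for Cas13d and check that the direct repeat matches your orthologue and sits 5' of the spacer. EF1a is a safer promoter than CMV for sustained expression.
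- The qPCR may understate knockdown. Use an amplicon spanning the target site, since cleaved fragments can still amplify, and confirm that it detects the isoforms you're targeting. Include DNase treatment and a no-RT control. Actb is reasonable, but add Tbp or Hprt and check that the raw Ct values hold steady.

If transfection stays poor, use lentivirus and select for about a week. A lamin siRNA also makes a useful check on the assay. When you move on to blots, allow four to five days, because lamin protein is long-lived and lags well behind the RNA.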